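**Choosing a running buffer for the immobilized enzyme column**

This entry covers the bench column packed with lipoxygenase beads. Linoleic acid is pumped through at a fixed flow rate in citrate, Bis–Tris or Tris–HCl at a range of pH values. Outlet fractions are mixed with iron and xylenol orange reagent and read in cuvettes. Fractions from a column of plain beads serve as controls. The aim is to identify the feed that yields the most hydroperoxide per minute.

Equal hydroperoxide concentrations give different FOX signals in different sample buffers and at different pH values, even though the reagent strongly acidifies them all. Allow for differences of about twofold. The cause is unsettled and the evidence is limited, so always measure the slopes locally.

1. Keep phosphate out of the feeds, because it binds the iron needed for color formation.
2. Freshly prepare 2.0 mM ferrous sulfate, 0.29 mM xylenol orange and 440 mM perchloric acid in 9:1 methanol/water. Expect linearity to roughly 90 µM cumene hydroperoxide. For weak fractions, 110 mM acid is several times more sensitive, but it is linear only to about 20–35 µM and remains buffer dependent.
3. **Make standards and a blank in every running buffer at every pH.** Match the feed's buffer batch and concentration. This step matters most, because a shared curve can make a less productive feed look best.
4. Combine 200 µL of standard, fraction or control with 1,000 µL of reagent. Read at 570 nm after 15 minutes at room temperature, so that all cuvettes develop equally long.
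5. Fit each curve's linear portion separately, because pooling would restore the bias. Dilute strong fractions and their controls in their own buffer.
6. Calculate concentration as (fraction absorbance − control absorbance) / matching slope. Multiply by any dilution factor and by flow rate before comparing feeds. Repeated column runs cannot expose a wrong slope.
7. Calibrate with the actual product where possible, because cumene standards underestimate fatty acid hydroperoxides. Otherwise, measure both together under your conditions and multiply routine results by (cumene slope / product slope).
8. Verify that a known concentration reads correctly in each feed buffer. Prefer the actual product, since the buffer effect is established only for cumene hydroperoxide.
9. For an independent check in ultraviolet-transparent buffers, measure linoleic hydroperoxide at 234 nm (ε = 25,000 M⁻¹ cm⁻¹). Agreement is established only at pH 6, so verify it elsewhere.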